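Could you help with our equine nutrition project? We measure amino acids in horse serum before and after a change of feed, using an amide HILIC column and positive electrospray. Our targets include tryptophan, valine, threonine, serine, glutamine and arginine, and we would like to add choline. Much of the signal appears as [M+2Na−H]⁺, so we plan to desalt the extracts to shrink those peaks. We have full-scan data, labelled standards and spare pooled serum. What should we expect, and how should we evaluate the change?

Be ready for several of those peaks to grow even when desalting works. Their areas scale roughly as recovery × ionization efficiency × adduct fraction. Sodium depresses efficiency across a broad stretch of the run, and lifting that suppression can outweigh the smaller adduct fraction. Enough sodium survives a removal of over 90% to keep forming adducts.

Begin by plotting the sodium formate cluster, m/z 226.95, from your existing files. If threonine, serine and glutamine elute after sodium, expect their adducts to increase. Tryptophan's should decrease, and valine's may barely move. This rests on limited evidence from plasma, with a likely but unproven mechanism, so test it on your serum as follows.

1. Mix 100 µL portions of the pool with 300 µL of cold acetonitrile. Reserve some supernatants as precipitated-only controls.
2. Apply the others to conditioned 30 mg mixed-mode strong cation exchangers and retain the flow-through.
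3. Follow with 500 µL of methanol, then 500 µL of 1:1 methanol and water, with 0.0125% ammonium hydroxide in each. Do not substitute concentrated ammonium buffer, which frees the bound sodium.
4. Merge the three fractions. Dry these and the controls, and reconstitute each in 100 µL of 90% acetonitrile.
5. Confirm that the cluster signal has fallen, then tabulate absolute adduct and protonated areas separately. Many protonated peaks should rise, some severalfold.
6. Feed your labelled standards in after the column while injecting control, desalted extract and solvent blank. Graph 100 × (extract signal / blank signal) − 100 for every ion. Negative values mean suppression, so compare the extracts where each target elutes.
7. Spike eight levels and accept linearity only if five or more are within ±15% of nominal, as adduct responses may saturate.

Include an extraction blank, since cartridge plasticizers can weaken early peaks. Measure choline in the precipitated-only extract, because the exchanger can hold nearly all of it, and watch for partial loss of arginine.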